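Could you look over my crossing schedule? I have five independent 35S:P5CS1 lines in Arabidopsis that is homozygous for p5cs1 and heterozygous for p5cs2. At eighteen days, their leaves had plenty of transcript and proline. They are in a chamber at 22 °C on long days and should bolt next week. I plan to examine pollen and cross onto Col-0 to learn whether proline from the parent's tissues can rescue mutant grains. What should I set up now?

Set up a mild salt treatment. When flowering begins, start watering with 100 mM NaCl, which is 5.84 g per liter, twice a week, and continue until you finish.

Your leaf results don't guarantee anything about flowers. These constructs can apparently become silenced around flowering, and proline then sinks to the untransformed level. Keeping everything unstressed could give you a negative result without testing your idea, while rejecting silenced lines could cost you all five. Salt can restore floral proline without evidently worsening the pollen defect.

First, divide Col-0, the untransformed mutant and each line between salt and water trays. Salt induces native P5CS1 and alters proline metabolism, so judge rescue against the salted mutant.

Second, measure free proline in at least three inflorescence samples from every group. Add separate stage 9–10 anther and pollen samples if you can. You need salted transgenics well above salted mutants and near unstressed Col-0, or failure to rescue tells you nothing. Don't skip this, since the regime comes from a single group, is unexplained and has not been shown to be optimal. Any line that keeps high floral expression and proline on water can do without it.

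Third, wait for flowers that developed under treatment. Inspect salted Col-0 pollen and cut the concentration if it looks abnormal. Stain a 35S:GUS reporter under both conditions to see whether salt changes where the promoter works.

Fourth, score pollen shape, make your crosses and genotype the seedlings for p5cs2. Expect unrescued plants to have nearly half their grains misshapen and hardly any transmission. Complete rescue means almost uniformly normal grains and transmission to half the offspring.

Finally, add pollen-specific P5CS as a positive control, along with a tapetum-driven version. Proline can recover in the flower without reaching pollen, so 35S alone cannot speak for every surrounding tissue.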